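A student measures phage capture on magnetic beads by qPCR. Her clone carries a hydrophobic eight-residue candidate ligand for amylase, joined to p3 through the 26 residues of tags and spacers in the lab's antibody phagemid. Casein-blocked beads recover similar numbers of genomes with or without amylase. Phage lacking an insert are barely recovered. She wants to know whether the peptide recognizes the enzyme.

Most people would try another blocker, then discard the peptide if nothing changed. Consider, though, what the beads count.

Recovery is roughly target capture plus background. Background can come from the virion and linker alone, from the peptide alone, or from peptide and linker together. Insert-free phage measure only the first source. The other two both appear when the peptide is inserted, and changing blockers leaves them confounded. Only one counts against the peptide, so separating them requires changing the linker while holding the peptide constant.

Therefore, remove the tags and any intervening amber codon by inverse PCR, joining the peptide to p3 through three alanines. Titrate both versions and their insert-free controls at equal virion inputs on amylase beads and casein-only beads.

Lower blank recovery with retained amylase capture means the peptide is worth keeping in the short format. Persistent background points toward binding to beads or casein. Extend the spacer only if target capture disappears. Support for this spacer is limited and the mechanism is unknown, so rely on the paired titration.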